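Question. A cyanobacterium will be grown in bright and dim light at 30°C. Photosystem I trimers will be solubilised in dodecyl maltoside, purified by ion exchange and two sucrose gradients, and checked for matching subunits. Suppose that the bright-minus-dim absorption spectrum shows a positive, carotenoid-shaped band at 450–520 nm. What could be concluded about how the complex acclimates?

Model answer. Membership of the complex is being inferred from recovery in the same fraction. Any measurement that pools a structure with whatever rests on it inflates what the structure contains. Stray cells lying on a cultured epithelium, for example, can take up a reporter and be scored as delivery into the sheet.

Here the spectrometer pools integral carotenoid with any clinging to the particles. If bright-light samples carry more of the latter, we would wrongly credit the complex with building in extra pigment. So far, only the preparations can be said to differ.

Loose carotenoid can survive two gradients in unequal amounts, despite matching subunits. Record both spectra, dilute the samples twofold in sucrose-free buffer, and run them in parallel on fresh 10–30% gradients with 0.05% dodecyl maltoside. Remeasure the trimers, scale by area over 550–750 nm, and overlay the earlier and later differences. A band that vanishes while the red region holds steady was loose pigment. Only a persistent one is a candidate for acclimation within the complex.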